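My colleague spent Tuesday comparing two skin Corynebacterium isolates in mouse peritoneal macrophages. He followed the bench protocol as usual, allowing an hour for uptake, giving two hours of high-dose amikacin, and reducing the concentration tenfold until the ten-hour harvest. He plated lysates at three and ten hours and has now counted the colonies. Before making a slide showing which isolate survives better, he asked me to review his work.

The slide should wait, because amikacin was present throughout the period when survival was measured. Macrophages absorb aminoglycosides through pinocytosis, so some of the apparent clearance may be drug action. Using one protocol for both isolates offers no protection, as the more susceptible one bears more of the loss. These counts cannot reveal how much.

I recommend a repeat with that period free of antibiotics. He should first establish the smallest dose that sterilizes both suspensions in culture medium within two hours. After applying it to infected cells, he should wash three times with warm medium, harvest the baseline, and refeed without amikacin, penicillin or streptomycin. At ten hours he can inspect, wash and lyse the monolayers, then express each count relative to its baseline.

He also needs supernatant plates from just after washing, intermediate times and the endpoint. If free bacteria become appreciable beside lysate totals, he should improve their removal, replace the medium at intervals, or stop earlier. A gap that follows amikacin sensitivity and vanishes without the drug should not be credited to the macrophages.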